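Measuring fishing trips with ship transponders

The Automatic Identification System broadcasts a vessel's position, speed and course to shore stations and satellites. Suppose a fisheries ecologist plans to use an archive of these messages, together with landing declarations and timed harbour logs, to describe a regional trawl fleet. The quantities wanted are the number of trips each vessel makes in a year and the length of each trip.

The usual first attempt ends a trip whenever a position falls inside a port polygon. A call that leaves no position there is invisible to this rule, so two voyages become one. In half-hourly monitoring of North Pacific pollock vessels, around one trip in eight can lack an in-port record at its start or end, with transmission gaps the likely main cause. For transponder archives, the rate must be established locally.

Compare polygon results with the timed harbour logs, since landing dates are too coarse. Polygons suffice if nearly all calls are found and durations agree within two scheduled reporting intervals, allowing for travel to the dock.

Where errors occur despite regular messages, redraw the zones or obtain denser positions for short stops. Where they coincide with long silences, infer calls using port-specific thresholds for distance, speed and gap length. Supply missing end ports from the declarations, checking dates and feasible speeds. Finally, extend each trip by its travel time to the dock, and check the result against the logs before reporting totals.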